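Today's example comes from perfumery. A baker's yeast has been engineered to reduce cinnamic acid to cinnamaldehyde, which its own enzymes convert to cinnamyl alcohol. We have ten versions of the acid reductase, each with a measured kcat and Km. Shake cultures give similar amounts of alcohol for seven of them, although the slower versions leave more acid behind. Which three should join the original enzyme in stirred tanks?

Many of you will have crossed off the slow ones. But consider what the yeast must do with cinnamaldehyde, which attacks proteins. In a shake culture it arrives gradually enough to be cleared. In a tank it may pile up, injuring cells while some is oxidized back to the starting acid. A far weaker reductase can keep supply within the yeast's capacity and finish with more alcohol.

Treat the shake cultures as pass or fail. A version passes if it grows normally and its titer is comparable to the original's, given replicate scatter. Unused acid carries no penalty. Now place the passing versions on an activity scale, using kcat times S divided by the sum of Km and S. We don't know S, the internal substrate concentration, so try several values and compare kcat/Km as well. Take the bottom of that scale, the best alcohol producer, and whichever best fills the remaining space.

Slow winners are only sparsely documented. If raising expression increases your tank titer without hurting growth, go with faster enzymes.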